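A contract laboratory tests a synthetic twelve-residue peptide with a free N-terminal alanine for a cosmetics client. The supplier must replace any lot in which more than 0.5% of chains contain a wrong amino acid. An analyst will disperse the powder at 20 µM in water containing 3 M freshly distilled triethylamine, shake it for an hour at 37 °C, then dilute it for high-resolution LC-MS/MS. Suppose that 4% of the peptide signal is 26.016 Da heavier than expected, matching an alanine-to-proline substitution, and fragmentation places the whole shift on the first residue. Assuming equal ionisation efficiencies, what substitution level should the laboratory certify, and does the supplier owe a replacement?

Reading a substitution from a mass shift works when the shift has only one plausible chemical origin and preparation leaves the peptide unchanged. Here 26.016 Da means an added C2H2. That fits alanine becoming proline, but it is also exactly what acetaldehyde adds when it condenses with an amine and loses water. High resolution cannot separate identical formulas.

The location makes me more suspicious, because the first residue carries the free amino group. In base it is unprotonated and can form an imine, which can close onto the neighbouring amide nitrogen to give an imidazolidinone. That ring could survive dilution and chromatography, and fragment with the extra mass apparently on residue one.

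Is there a credible source of acetaldehyde? Triethylamine can yield it by oxidation, and the sample is shaken warm for an hour with no stated exclusion of air. Fresh distillation removes accumulated impurities but does not stop new ones forming. Four percent of 20 µM is only 0.8 µM, against 3 M amine, so less than one part per million captured as adduct would explain everything. I cannot dismiss that.

Equal ionisation makes the 4% a fair measure of abundance without identifying the species. Base-induced racemisation adds no mass, and deamidation or oxygen addition gives different shifts, so those do not matter. A real proline contaminant from synthesis remains possible, and could be hidden beneath the adduct at a level above 0.5%. Repeating the same preparation would merely reproduce the ambiguity.

I would certify no substitution level, and no replacement is owed on this evidence. An acetaldehyde adduct from preparation is the likelier explanation, though unproven. Retest fresh powder dissolved in dilute formic acid without triethylamine, identifying and quantifying the variant against an authentic proline-substituted standard by retention time and fragmentation. The supplier owes a replacement only if confirmed substitution exceeds 0.5%.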